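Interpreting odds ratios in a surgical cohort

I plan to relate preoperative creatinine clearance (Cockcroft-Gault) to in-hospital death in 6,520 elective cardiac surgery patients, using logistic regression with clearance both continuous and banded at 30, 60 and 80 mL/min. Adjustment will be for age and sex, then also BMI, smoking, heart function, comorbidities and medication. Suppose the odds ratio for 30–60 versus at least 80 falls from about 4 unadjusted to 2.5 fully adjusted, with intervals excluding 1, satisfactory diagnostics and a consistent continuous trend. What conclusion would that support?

It would support moderately reduced preoperative clearance as an independent predictor of in-hospital death after elective cardiac surgery. Patients at 30–60 mL/min have about 2.5 times the odds of dying of otherwise comparable patients at 80 or above. Because death is uncommon, the risk ratio will be similar.

The fall from 4 to 2.5 suggests that age and the other covariates explain part of the crude association, while a substantial part remains. The continuous trend shows that it does not depend on your cut points.

Might another kidney function formula change this? Cockcroft-Gault builds in age, sex and weight, but you have adjusted for age, sex and BMI, and the usual alternatives rest on the same serum creatinine. They would move some patients between adjacent bands and shift the estimate somewhat, but very few would cross from below 60 to above 80, so the association should persist.

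Clearance is therefore relevant to preoperative risk assessment, although this observational result does not establish that improving it would prevent deaths.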